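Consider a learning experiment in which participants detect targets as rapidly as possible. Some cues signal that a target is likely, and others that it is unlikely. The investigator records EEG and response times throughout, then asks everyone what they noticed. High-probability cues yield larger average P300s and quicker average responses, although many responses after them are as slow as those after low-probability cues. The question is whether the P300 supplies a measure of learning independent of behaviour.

The slow responses after high-probability cues are the telling detail. They suggest that even informed participants prepare only intermittently.

Write a trial's amplitude as A = b + kC + uP + noise. Here b is baseline, C is 1 for a high-probability cue, and P is 1 when the person prepares, with both otherwise 0. Ordinary subtraction gives

D = k + u(p_high − p_low),

where each p is the proportion of prepared trials. Thus D can be large with k = 0, or zero in someone who knows everything but never prepares. Treating response time (RT) as an imperfect indicator of P leads to this procedure.

1. Attach each correctly detected target's RT to its cue. Separate early and late phases, and aware and unaware participants.

2. Extract parieto-occipital P300 at about 300–600 ms and the central contingent negative variation, which marks preparation, at about 600–900 ms. Both windows must close before the target.

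3. Cancel the preparation term. Within participants, pair each low-probability trial with an unused high-probability trial of similar RT, taking the candidate closest in time. Calculate M = mean(high − low amplitude) at tolerances of 5, 10 and 15 ms.

4. Cancel the cue term. Pair each person's fastest and slowest thirds of high-probability trials, and calculate S = mean(fast − slow amplitude).

5. Compare M and S with D, using intervals that respect participant grouping. Search other times and electrodes with cluster-based permutation tests.

6. Inspect leftover RT imbalance and who supplies pairs, since matching favours people who ignore cues. Rerun without any cross-participant pairs. A similar S in unaware participants would suggest general alertness.

If M vanishes while S resembles D, read the P300 as proactive cue use and assess knowledge by report or forced choice. An M that survives every tolerance supports cue sensitivity beyond speed.

Matching needs overlapping RTs, scarce pairs can hide a small k, and selecting on RT cannot prove causation. Evidence is limited and varies across laboratories, so verify the pattern in your own recordings.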